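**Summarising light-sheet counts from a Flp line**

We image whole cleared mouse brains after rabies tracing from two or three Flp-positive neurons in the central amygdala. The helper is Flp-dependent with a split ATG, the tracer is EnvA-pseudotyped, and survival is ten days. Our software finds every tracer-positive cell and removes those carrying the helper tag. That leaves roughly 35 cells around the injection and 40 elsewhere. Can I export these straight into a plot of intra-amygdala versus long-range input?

**Best answer:** You need Flp-negative brains before making that plot. A recombinase-dependent helper can express a trace of TVA without its recombinase, and a split ATG does not abolish this. A trace is enough for properly pseudotyped tracer to enter, while the tag remains invisible. Your software will classify those cells as inputs however well it segments them, and with so few starters they could be a large share of your 35.

Give several Flp-negative mice the same virus lots, doses and coordinates. Keep them for ten days too, because the labelling builds with time, then use identical clearing and detection settings. Check that their labelled cells stay near the injection, and compare that spread with your experimental brains.

Plot (mean local − mean control local)/mean long-range, bootstrapping animals in both groups for an approximate interval. Long-range counts get no subtraction.

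Next, recompute each brain's ratio using the largest control count, and claim only what still holds. Keep any brain that fails to exceed that count, marking its local labelling as indistinguishable from background. Show raw, control and corrected values together.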